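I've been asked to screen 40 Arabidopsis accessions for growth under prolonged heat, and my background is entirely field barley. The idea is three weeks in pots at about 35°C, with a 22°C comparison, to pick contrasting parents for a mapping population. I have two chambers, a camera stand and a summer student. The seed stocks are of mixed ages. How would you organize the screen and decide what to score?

I'd run the screen as an alpha or randomized block design, much like a barley trial, with trays as blocks, and rank accessions on growth in heat relative to their own controls. Do two runs, swapping the chambers' temperatures, because otherwise chamber and treatment are confounded. Five single-plant pots per accession means 200 pots per chamber per run.

First, check that both chambers can hold at least 80% relative humidity at 35°C, adding a humidifier or vented covers if needed and rechecking the temperature. In drier air above about 32°C, even watered plants can stall or die, probably because water loss outruns uptake. Keep the controls near 60% for similar evaporative demand.

Then pilot Col-0 and about five others at 35°C, aiming to roughly halve growth. The 80% figure is only a starting point, so if they fail, try higher humidity before cooling the nights to 28 to 30°C. Test germination of all 40 stocks meanwhile, since old seed can pass for poor tolerance. Ideally, bulk them together first, but that takes three months or more, with vernalization for some. If time is short, screen now and use fresh seed for confirmation.

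Stratify for four days at 4°C, sow several seeds on the surface of each 6 to 7 cm pot, and thin to one. Raise everything at 22°C for about two weeks before splitting. Use 10 hour days to delay flowering, and match the light at about 150 µmol/m²/s. Check water daily so you aren't screening for drought, but don't leave pots standing in it. Log temperature and humidity at plant height, and rotate trays twice weekly.

Have the student photograph from above at transfer and two or three times weekly, at the same hour and with a scale. Make relative growth rate from green rosette area your main score, since it reduces the effect of starting size. Heat lifts the leaves, which makes rosettes look smaller from above, so check it against final shoot dry weight. Also record yellowing, survival and bolting date.

Analyze log size for the accession by temperature interaction, then retest the best and worst four with 12 or more plants each. Choose parents that differ consistently in heat but have similar growth and flowering time at 22°C. Cross plants grown at 22°C, since those kept at 35°C will probably be sterile. Before crossing, check whether recombinant inbred lines already exist for your pair, which could save you over a year.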